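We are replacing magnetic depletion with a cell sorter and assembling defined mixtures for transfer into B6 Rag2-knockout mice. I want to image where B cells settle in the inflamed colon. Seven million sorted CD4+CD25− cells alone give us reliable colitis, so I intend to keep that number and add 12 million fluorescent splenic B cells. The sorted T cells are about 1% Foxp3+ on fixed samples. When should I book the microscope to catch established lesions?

Revise the mixture before booking, because adding B cells may eliminate the lesions. You would be assembling the essential parts of a high-dose CD25-depleted spleen transfer, in which 40 million cells can leave mice healthy although 20 million cause colitis.

Three things combine to restore regulation: about 6 million or more conventional CD4 cells, Foxp3+ cells that pass through a CD25-negative gate, and B cells, which let newly converted regulatory cells accumulate. Ten million B cells are sufficient. Your existing transfer lacks only that last component, so its reliability does not predict what the mixture will do.

Reduce the CD4+CD25− dose to 3 million and keep your labeled B cells. With so few T cells, even extra B cells should raise regulatory frequencies only modestly. Check each dose by multiplying the viable count by the subset's fraction after sorting.

These thresholds are provisional and may depend on your facility. Pilot 3 and 7 million T cells with B cells beside your current transfer, assess histology at about four weeks, and image the mixture that produces inflammation.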